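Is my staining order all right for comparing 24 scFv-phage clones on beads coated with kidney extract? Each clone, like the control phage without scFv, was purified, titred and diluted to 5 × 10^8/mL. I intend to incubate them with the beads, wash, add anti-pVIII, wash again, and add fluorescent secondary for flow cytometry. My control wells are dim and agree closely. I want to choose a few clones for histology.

Yes, go ahead with your washes as planned.

Washing before the primary can cause trouble when crude supernatants contain very different, unknown amounts of phage. High producers leave more particles stuck nonspecifically to the beads, and those stain and mimic binding. In that setting it can help to add anti-pVIII before removing free phage, which probably soak up the excess antibody.

Your clones and control are all at 5 × 10^8/mL, however. No well receives more phage than another, so differences in culture yield cannot create a false hit. Your control already measures background at the relevant concentration, and it is low and consistent. You have no reason to introduce competition that might dim your positives.

Run replicates, record the geometric mean fluorescence of about 10,000 events per well, and divide each clone's value by that of the matched control. Take those clearly above background to kidney sections, with twofold as a reasonable if arbitrary starting point. Avoid ranking affinity from these ratios, because antigen abundance and scFv display also affect brightness.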